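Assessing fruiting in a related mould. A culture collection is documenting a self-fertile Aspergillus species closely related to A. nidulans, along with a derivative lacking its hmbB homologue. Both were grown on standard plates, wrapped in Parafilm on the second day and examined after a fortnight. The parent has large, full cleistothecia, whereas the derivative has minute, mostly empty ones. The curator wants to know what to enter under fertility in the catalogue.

Every plate was sealed, so the mutant has been seen under only one aeration condition. In A. nidulans, hmbB deletion strains are nearly barren on both sealed and ordinary unsealed plates, yet form some normal-sized cleistothecia on deep, unsealed agar. Yield per body can differ several hundredfold. Wild type fruits either way, so a healthy parent cannot validate the setup. Before entering the strain as sterile, proceed as follows.

1. Pour 40–45 mL of complete medium into 9 cm dishes that will stay unsealed. Prepare sealed and ordinary-depth unsealed plates too, adding minimal medium if practical.
2. Inoculate mutant and parent in matching genetic backgrounds, leaving room for free colony edges.
3. Incubate with lids on in complete darkness at the species' fruiting temperature, which is 37 °C for A. nidulans. Avoid airtight boxes and watch for drying.
4. Harvest separate plates at two, four and six weeks. In the A. nidulans mutant, spores become abundant at four to six weeks while viability dwindles towards zero.
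5. Search the perimeter for large bodies. Score them separately from miniature ones and record how common each class is.
6. Clean, measure and crush at least ten individually. Count ascospores under the microscope, taking care to exclude the reddish granular material found in defective bodies.
7. Plate around 100,000 mutant spores or more, pooling if needed, and a suitable dilution of parental spores. Percentage viability is 100 × colonies / ascospores plated.
8. Catalogue fertility with agar volume, closure, age and sampling position.

The evidence in A. nidulans is limited, and the need for intermediate oxygen restriction is inferred. It may not carry over to another species. Even within A. nidulans, hmbA deletion strains need sealing for normally distributed cleistothecia and remain nearly barren. Comparing all three conditions shows which suits the curator's strain.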